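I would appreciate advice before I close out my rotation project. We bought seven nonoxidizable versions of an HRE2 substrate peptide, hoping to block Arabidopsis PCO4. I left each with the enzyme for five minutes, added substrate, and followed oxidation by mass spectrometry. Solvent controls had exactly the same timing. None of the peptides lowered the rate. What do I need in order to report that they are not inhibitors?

PCO4 rates depend on which peptide the enzyme meets first. An unreactive substrate mimic given a head start can raise activity to several times that of an identically timed solvent control, burying any inhibition. Your negative conclusion therefore has to wait.

Repeat the assay with analogue and substrate delivered in one addition, keeping the five-minute exposure as a separate condition. For each order, calculate R = initial rate with analogue / initial rate with solvent. Report inhibition wherever the combined addition puts R below one beyond control variation. A value near one still leaves binding possible.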